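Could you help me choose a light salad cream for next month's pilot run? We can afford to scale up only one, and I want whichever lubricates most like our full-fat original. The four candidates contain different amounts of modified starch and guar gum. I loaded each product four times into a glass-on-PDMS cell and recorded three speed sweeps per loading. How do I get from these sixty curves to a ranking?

Build three rankings, one per sweep. At each speed, average each product's four first sweeps, then do the same separately for its second and third. Compare each candidate with the original's matching curve, allowing for scatter between loadings.

Shear and warmth alter the cream, so successive sweeps measure different states. Friction can fall further in thickened light recipes than in full-fat ones. Discarding sweep 1 as running-in could therefore make a poor candidate look like a match, and pooling would dilute the mismatch. Favor a candidate that stays close throughout, including sweep 1.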